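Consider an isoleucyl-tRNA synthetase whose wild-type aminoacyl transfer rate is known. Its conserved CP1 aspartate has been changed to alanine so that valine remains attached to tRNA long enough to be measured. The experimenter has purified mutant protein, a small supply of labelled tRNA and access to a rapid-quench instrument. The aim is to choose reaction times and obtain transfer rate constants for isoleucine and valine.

Most people would first reuse the wild-type times, reasoning that the editing site is too distant to affect synthesis. Yet this substitution can slow synthesis severalfold, and unchanged transfer in the *E. coli* mutant does not reliably predict other orthologues. The design must therefore treat the rate as unknown and possibly lower.

Begin by isolating transfer. Steady-state charging includes product release, so slow turnover is only a warning. Preform the enzyme-bound adenylate and add limiting labelled tRNA. Uncharged tRNA, U, then obeys dU/dt = −kU, giving the product signal

y = y₀ + A(1 − exp(−kt)).

At short times this approaches y₀ + Akt, so rate and amplitude cannot be separated. That is why a schedule that ends too early fails.

For a eukaryote-like bacterial enzyme, start from one third of the wild-type rate. Otherwise, allow for unchanged to fivefold slower transfer. Even at the slow extreme, forty wild-type half-lives equal eight mutant half-lives, so a sample taken then supplies A. Each half-life is 0.693 divided by the corresponding rate.

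Take a pilot sample at time t, equal to three wild-type half-lives. Its background-corrected signal divided by the endpoint's is f = 1 − exp(−kt), about 0.88 without slowing and 0.5 with threefold slowing. Inverting gives

k = −ln(1 − f)/t.

Place the remaining samples at 0.25, 0.5, 1, 2 and 4 mutant half-lives, spanning roughly 16% to 94% completion. Fit the full equation and verify the plateau. The derivation assumes fast binding, so confirm that twice the enzyme gives the same k.

Do this for both amino acids in the mutant, since a wild-type isoleucine reference would confuse the mutation's effect with discrimination.

Evidence for slower transfer is narrow, and the mechanism is unknown. The threefold guess serves only to plan measurements of this substitution in related enzymes, and should never be used to correct a fitted rate.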